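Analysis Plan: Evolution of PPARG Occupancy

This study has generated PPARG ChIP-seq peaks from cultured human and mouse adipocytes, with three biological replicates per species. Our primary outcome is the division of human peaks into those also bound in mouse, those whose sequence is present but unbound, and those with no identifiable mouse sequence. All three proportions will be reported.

Assignment to the third category will require failure in two independently constructed alignments. Relying on liftOver alone would inflate it, since regions left out of the chains remain unmapped at any threshold, and another pipeline can align many of them.

After harmonizing assemblies, we will submit every human peak to liftOver (minMatch 0.1) and to the Ensembl EPO mammalian alignment (at least one base aligned to a mouse base). Success in either will establish alignability. The non-alignable proportion will be 1 − (A + B − C)/N, where A is the liftOver count, B the EPO count, C their intersection, and N the total. We will retain both sources even if A and B are nearly equal, as they need not contain the same peaks.

Alignable peaks will be scored as conserved if their mapped interval overlaps a mouse peak, and otherwise as unbound.

Rescued alignments have had little validation, so quality control will cover agreement between shared placements and local gene order around a sample of rescues. A sensitivity analysis will repeat the classification with a higher aligned-base minimum.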